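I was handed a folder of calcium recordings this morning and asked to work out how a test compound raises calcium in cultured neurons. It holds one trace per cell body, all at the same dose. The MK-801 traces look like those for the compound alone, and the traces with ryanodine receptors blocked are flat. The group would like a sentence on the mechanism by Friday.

Traces like these come from outlining somata, which are full of stores, and discarding the dendrites, which carry most NMDA receptors. I could get this very pattern despite substantial receptor influx. I therefore need separate neurite and whole-field measurements, with the blockers repeated across several doses. Since the dendritic location is only probable, I won't trust negative imaging until I've measured ⁴⁵Ca uptake with and without MK-801, subtracting each condition's compound-free control. For Friday, I'll write that the somatic rise depends on stores and that NMDA receptor involvement elsewhere is unresolved.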